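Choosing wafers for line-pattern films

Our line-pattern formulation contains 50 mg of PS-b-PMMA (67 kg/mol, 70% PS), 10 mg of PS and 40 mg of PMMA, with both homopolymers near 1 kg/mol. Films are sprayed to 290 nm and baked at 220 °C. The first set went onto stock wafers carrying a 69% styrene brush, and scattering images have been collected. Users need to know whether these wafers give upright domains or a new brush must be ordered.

The usual choice for upright lamellae is a 55–60% styrene brush, but that range describes neat copolymer and ignores the short chains, which probably accumulate at the wafer. For this formulation, the stock brush should give mostly vertical lamellae, potentially through the entire thickness.

1. Add up the PS, since the blend's composition determines its shape. Here (35 + 10)/100 = 0.45, so lamellae are likely even though the parent forms cylinders.
2. Compare access to the substrate. Flat layers with PS against the brush would exclude four-fifths of the homopolymer. Upright layers let both additives reach it, which should outweigh the brush's preference.
3. Keep the additive ratio fixed. Adding enough PS to restore cylinders should make the domains lie down.
4. Look for in-plane peaks at integer multiples of q*, the primary position followed from lightly blended films. Check for a ring too, since some compositions give mixed orientations.
5. Cleave a wafer and image the full depth before ordering anything. This guidance rests on little evidence, so repeat the check whenever brush, thickness or additive length changes.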